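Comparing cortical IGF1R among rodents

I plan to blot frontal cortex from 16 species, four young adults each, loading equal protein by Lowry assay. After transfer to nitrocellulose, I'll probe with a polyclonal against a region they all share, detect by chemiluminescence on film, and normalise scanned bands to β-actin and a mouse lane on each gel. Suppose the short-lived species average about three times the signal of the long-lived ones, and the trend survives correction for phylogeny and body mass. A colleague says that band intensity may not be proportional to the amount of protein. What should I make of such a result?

Let's imagine that the conclusion turns out wrong even though the actin and mouse lanes looked fine, and work backwards. The last step is the film, where your colleague has a point. Film responds weakly to faint bands and flattens out on strong ones, and a single mouse lane can't reveal that curve. But the curve still rises, so within an exposure, more protein gives a darker band. Saturation would shrink a real difference, while the faint end could stretch, say, twofold into threefold. Neither creates a difference from equal amounts. To manufacture our trend, we would need something like lifespan groups segregated on differently exposed gels, which mixing species across gels prevents.

One step back, we divide by actin. Could that supply the trend? Long-lived species would need about three times as much actin signal per microgram of cortical protein. That is implausible for such a conserved, abundant protein in the same tissue. Saturated actin could hide uneven loading, but we have loaded equal protein by Lowry, and the remaining errors are probably tens of percent and unrelated to lifespan.

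Further back is antibody binding, which neither control sees. If the target sequence differed among species, weaker binding could pass for less receptor. Here, though, we are using a polyclonal against a shared region on denatured protein, so there is little room for a threefold affinity difference that also tracks lifespan across lineages.

So we should read the result as good evidence that short-lived rodents have more IGF1R per unit of frontal cortex protein. Your colleague's concern affects the size of the difference, and is very unlikely to affect its direction. We can report roughly threefold in signal, and run a twofold dilution series of a strong sample on the same film to convert that into a protein ratio. It remains an association with lifespan, without showing that lower IGF1R extends life.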